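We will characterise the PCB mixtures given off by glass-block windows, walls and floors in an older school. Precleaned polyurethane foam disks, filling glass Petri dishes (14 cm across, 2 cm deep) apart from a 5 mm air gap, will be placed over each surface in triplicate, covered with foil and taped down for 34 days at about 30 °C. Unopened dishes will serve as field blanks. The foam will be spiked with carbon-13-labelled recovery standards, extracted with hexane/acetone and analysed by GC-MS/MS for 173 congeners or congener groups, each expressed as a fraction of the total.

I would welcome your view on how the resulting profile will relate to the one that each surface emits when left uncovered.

The dish replaces moving room air with a 5 mm still layer. This is comparable to an indoor boundary layer, and PCB congeners have similar diffusivities in air, so the gap changes their proportions little. It also prevents direct transfer of dust or surface film, which would favour heavy congeners. The glass can adsorb PCBs, but its exposed rim is only about 22 cm² against 154 cm² of highly sorptive foam. Foil and tape lie outside the diffusion path, and the labelled standards correct for extraction losses, though not for sampling bias.

The foam itself could distort the profile by accumulating volatile congeners near its face and slowing their further uptake. The gap clears roughly 45 m³ of air in 34 days, whereas the disk's equivalent capacity is roughly tens of cubic metres for monochlorobiphenyls, hundreds for trichlorobiphenyls and thousands for heavier congeners. Allowing for slow penetration into the foam, the lightest could be under-collected by roughly half, with much smaller differences among the middle and heavy congeners. That would reshape a mixture dominated by mono- and dichlorobiphenyls, but only modestly tilt the tri- to hexachlorinated mixtures typical of older buildings.

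The cover also excludes PCBs arriving from room air. A wall that has merely absorbed airborne PCBs will release them to clean foam, even if its net emission when uncovered is near zero. This matters for identifying original sources, but much less for describing which molecules leave the surface.

The measured profile should therefore be a good approximation of each surface's gross gaseous emission at about 30 °C, with the same dominant congeners and some under-representation of the lightest. It will be richer in volatile congeners than the underlying material, as the uncovered emission also is. It should not be read as net exchange with the room.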